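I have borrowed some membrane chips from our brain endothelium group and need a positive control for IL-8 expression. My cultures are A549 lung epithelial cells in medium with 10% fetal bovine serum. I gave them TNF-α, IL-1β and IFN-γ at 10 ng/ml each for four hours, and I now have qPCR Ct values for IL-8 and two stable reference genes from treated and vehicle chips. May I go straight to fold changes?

Such data arise when cytokine signaling increases IL-8 messenger RNA, which lowers its Ct. Injury complicates cytokine experiments in serum-free, stem-cell-derived EECM-BMEC-like endothelium, where this mixture can cause overnight cell loss at just 50 to 100 pg/ml each. You have A549 cells in serum, for which a brief ng/ml treatment is routine, so proceed normally. Subtract the mean reference Ct from each IL-8 Ct, then subtract the average of that difference in vehicle chips to get ΔΔCt. Provided amplification efficiencies are near 100%, report 2^(−ΔΔCt) across independent cultures.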